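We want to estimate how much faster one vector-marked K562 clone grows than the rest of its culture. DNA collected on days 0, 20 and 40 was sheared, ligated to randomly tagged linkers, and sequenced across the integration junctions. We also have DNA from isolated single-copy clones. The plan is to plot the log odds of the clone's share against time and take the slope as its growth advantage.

Usually one filters at 95% BLAT identity and counts shear lengths, but both can distort this slope.

A clone's molecules share one flank, so reference mismatches can reject them collectively. Therefore use BWA-MEM, filter on mapping quality and intact junctions instead, and confirm that your isolated clones are recovered.

With L equally likely lengths, n molecules occupy about L(1 − exp(−n/L)). This plateaus, flattening the slope, and statistical correction can still fall short. Random tags saturate far later. Hence calculate p = site's distinct tags / sum over sites, cross-check with raw reads, and fit ln[p/(1 − p)] against time.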